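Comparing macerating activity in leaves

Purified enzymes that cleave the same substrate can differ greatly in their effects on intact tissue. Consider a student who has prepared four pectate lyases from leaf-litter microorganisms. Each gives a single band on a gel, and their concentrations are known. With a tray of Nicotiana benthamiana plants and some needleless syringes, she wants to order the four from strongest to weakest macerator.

Her most consequential choice is the liquid that carries each protein into the leaf. Using the same buffer throughout looks like good control, but its pH can determine whether a patch turns to pulp or merely yellows. Even related lyases may have optima several units apart, so the resulting order would partly describe their fit to that buffer.

She should therefore begin with a pH profile for every enzyme. Acetate, MES, Tris and glycine, each at 50 mM, cover roughly pH 3.8 to 10, and overlapping their ranges reveals effects of the buffer itself. Each reaction receives 10 µL of desalted enzyme and 190 µL of buffer with 0.2% polygalacturonate and 0.1 mM calcium chloride. She records absorbance at 235 nm against a corresponding blank. Dividing the change per minute by 4.6 and by the path length in centimeters gives micromoles of product per milliliter per minute.

Next, each protein is dialyzed at its own best pH, or the closest at which it remains stable. Only enzymes with similar profiles should share a buffer, and phosphate is excluded because it precipitates calcium. After spinning the samples and confirming concentration and activity, she sets all four to 0.4 mg/mL with identical calcium, diluting later if damage is too complete to rank.

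Each enzyme enters the leaf next to its own final dialysate. Injury in that control calls for weaker buffer or a milder pH. A further patch of inactive enzyme, ideally a catalytic mutant, tests whether damage requires catalysis.

She compares patches with their controls after about five hours, then daily through day seven, recording softening and dry necrosis separately. Apparently weak enzymes are retested for activity, and every rank is reported with its pH.

Leaf evidence for this practice remains slim and largely visual. She can gauge its importance by also infiltrating all four in one common buffer.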